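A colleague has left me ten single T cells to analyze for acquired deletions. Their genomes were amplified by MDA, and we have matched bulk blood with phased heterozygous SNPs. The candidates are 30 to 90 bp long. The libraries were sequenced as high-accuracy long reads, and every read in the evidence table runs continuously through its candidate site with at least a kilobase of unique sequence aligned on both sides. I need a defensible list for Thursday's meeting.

A rushed list could include amplification artifacts if I borrowed the short-read habit of overlooking one intact read on the deleted haplotype. I should remember what that habit is for. A short read may barely cross a junction, get clipped incorrectly or land in the wrong place, and be scored as reference. Enough true deletions suffer this that one exception, backed by a cell-specific support threshold, is worthwhile.

Every read in my table is anchored for a kilobase on either side. Its placement is secure, nothing is clipped at the site, and the disputed bases are plainly there or missing. If an intact read carries the same phased SNP alleles as the deletion reads, the amplified material really did contain both versions, and I should count that against the candidate.

So the ordinary strict test stands. I will sort reads by haplotype and keep sites where one is uniformly deleted and the other uniformly intact. I will then remove inherited events using the blood and run our routine support and chimera checks, since the DNA still went through MDA.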